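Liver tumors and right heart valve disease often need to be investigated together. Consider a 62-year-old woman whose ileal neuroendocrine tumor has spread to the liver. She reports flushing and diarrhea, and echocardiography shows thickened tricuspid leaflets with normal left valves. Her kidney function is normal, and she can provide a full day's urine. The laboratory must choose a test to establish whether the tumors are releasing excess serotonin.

Measure 24-hour urinary 5-HIAA as usual. Follow the laboratory's food, medication and preservative instructions, multiply concentration by urine volume, and compare daily excretion with the reference interval.

Urinary serotonin normalized to creatinine becomes preferable in mice with such tumors, whose 5-HIAA can stay near control values despite valve remodeling. Even there, laboratories report mixed findings, so anyone using mice should pilot both markers. This urine comes from a human patient, in whom excess serotonin is largely excreted as 5-HIAA, and the standard test therefore applies.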